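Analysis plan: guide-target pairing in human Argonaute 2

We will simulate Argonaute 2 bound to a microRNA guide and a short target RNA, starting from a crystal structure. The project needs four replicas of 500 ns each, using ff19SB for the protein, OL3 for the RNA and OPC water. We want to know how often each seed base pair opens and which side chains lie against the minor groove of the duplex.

Contact statistics describe a native complex only while the simulation preserves its fold, and that depends partly on the water model. With ff19SB/OL3, polarizable O3P water disorganizes some proteins within hundreds of nanoseconds. Fixed-charge OPC preserves proteins better, although in microsecond runs it disrupts some intricate RNA folds and much of the protein-RNA interface of the ribosomal L1 stalk.

Our system is Argonaute 2 with a simple duplex, run for 500 ns in OPC. This particular complex keeps its fold and interface under those conditions, so the proposed setup suits the question.

1. Solvate in OPC with matching ion parameters and equilibrate.
2. Run the four replicas at constant pressure and 310 K, using 4 fs steps with hydrogen mass repartitioning.
3. Follow native protein, RNA and interface contacts through the last frame as routine quality control.
4. Calculate the fraction of frames in which each seed pair is open and each minor groove contact is formed.
5. Report the means and the variation among replicas.

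Production will go ahead with ff19SB/OL3 in OPC.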